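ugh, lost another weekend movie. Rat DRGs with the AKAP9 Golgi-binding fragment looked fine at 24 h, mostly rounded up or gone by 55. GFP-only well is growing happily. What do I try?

My best bet is that the fragment itself is toxic, possibly because it accumulates at the Golgi, so I'd switch to AKAP9 CRISPR knockout for long movies. Keep the fragment for staining at 24 hours and brief comet movies around 36, which tie the effect to the Golgi pool.

Nucleofect before plating with membrane GFP and a BFP-marked Cas9/guide plasmid (0.5 to 1 µg each), alongside a non-targeting control, and film from 24 to 64 hours. Knockout acts fast enough here to block axon initiation, but check survival and validate your guides by staining for AKAP9 and GM130 at 48 hours.

Assuming the GFP well was on the same stage, a general temperature or CO2 failure is unlikely. If deaths continue, I'd consider these causes, in order.

1. Light damage, especially if that well needs longer exposures or an extra channel. Image every 20 to 30 minutes with binning and minimal z-planes, and follow neurites in transmitted light.
2. The neurons are losing their grip, or that well is drying out. Use fresh laminin over polylysine, fill spare wells with water, and swap well positions.
3. Losing Golgi AKAP9 itself kills them. This is less likely, but suspect it if independent guides also kill, and test it with a CDK5RAP2 perturbation that tackles Golgi nucleation another way.

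Check the movie you already have. If the cells brightest at 24 hours die first, that points to dose. Blebbing before detachment suggests death, whereas intact cells lifting off suggest adhesion. The early part may still be usable, provided you score both wells over the same window, well before rounding starts, and count deaths separately from failure to grow.

If you must use the fragment for longer, weaker expression might help, though that's uncertain. Try a half and a quarter of the DNA, topped up with empty vector, a weaker promoter such as synapsin, or doxycycline induction. Confirm displacement with an AKAP9 antibody that misses the fragment.

Before risking another weekend on it, plate in duplicate, with one plate on the microscope and one in the incubator. Count surviving transfected neurons at 24, 36, 48 and 55 hours. Death in both implicates the construct, while death only on the microscope implicates imaging conditions.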